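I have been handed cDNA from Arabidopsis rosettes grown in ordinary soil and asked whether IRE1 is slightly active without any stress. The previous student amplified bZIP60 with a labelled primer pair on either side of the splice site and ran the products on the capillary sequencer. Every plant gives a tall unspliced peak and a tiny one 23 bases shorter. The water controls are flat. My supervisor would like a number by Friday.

What catches my eye is that nothing here contains only unspliced template. PCR across the bZIP60 double hairpin can make a small, reproducible spliced-size peak from unspliced molecules, which water cannot reveal. I will amplify genomic DNA replicates alongside, matched for unspliced input, and subtract their signal before claiming anything. If dilutions show that seeing the tiny peak saturates the tall one, a percentage would be inflated. In that case I will read samples and genomic DNA against a standard curve of spliced RNA and report the difference as copies per microgram.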